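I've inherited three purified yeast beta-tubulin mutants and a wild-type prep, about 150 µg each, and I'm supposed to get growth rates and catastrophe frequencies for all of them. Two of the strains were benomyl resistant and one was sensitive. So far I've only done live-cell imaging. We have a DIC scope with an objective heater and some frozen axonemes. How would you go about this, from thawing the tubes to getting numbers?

I'd grow microtubules from the axonemes under DIC, working out conditions with wild type first. Each chamber needs only about 3 µg.

1. Thaw quickly, spin cold (100,000 × g, 10 minutes), measure concentration and snap-freeze spare protein in single-use aliquots.
2. Adsorb axonemes in a tape flow chamber and block with casein.
3. Add tubulin in 100 mM PIPES, pH 6.9, with 1 mM each of EGTA, MgSO4 and GTP. Try 0.5, 1 and 1.5 µM, going well below wild type's range if the resistant mutants nucleate spontaneously or higher if the sensitive one won't grow. If dilution fails, try a 1:1 blend with wild type, keeping the wild-type half too dilute to grow alone, and report rates as the blend's.
4. Seal, confirm 30 °C in the chamber and image every 5 seconds for 30 minutes, averaging frames for contrast.
5. Take plus-end (faster end) growth rates from kymograph slopes, and divide catastrophes by total growth time. Aim for 50 to 100 events each over three days, with wild type alongside at matched total concentrations. If usable ranges don't overlap, compare slopes of growth rate against concentration.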